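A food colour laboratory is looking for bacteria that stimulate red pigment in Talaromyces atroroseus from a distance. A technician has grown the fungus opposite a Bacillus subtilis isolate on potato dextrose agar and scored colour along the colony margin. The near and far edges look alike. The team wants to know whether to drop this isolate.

Thick mycelium can show almost no colour in response to a signal that visibly colours thin mycelium. Use this fact to answer the questions.

**1. Why is it too soon to drop the isolate?**

Potato dextrose agar feeds the fungus everywhere, and the resulting biomass may leave too little inducer per cell. Switching to minimal medium is unlikely to be enough, because it also supports dense growth.

**2. How should the technician repeat the test?**

She should pour buffered salts agar without added carbon or nitrogen and cut two 15 mm wells. One receives fungal nutrient agar and the other bacterial nutrient agar. Each organism is inoculated on its own plug, so that the fungus thins out as it leaves its food. She should try several spacings and look for reddening on the near side before contact.

**3. What must she check for this species?**

The design rests on qualitative experience with one other pairing. A plate without bacteria must show that Talaromyces can spread from its plug and that hunger alone does not redden it.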